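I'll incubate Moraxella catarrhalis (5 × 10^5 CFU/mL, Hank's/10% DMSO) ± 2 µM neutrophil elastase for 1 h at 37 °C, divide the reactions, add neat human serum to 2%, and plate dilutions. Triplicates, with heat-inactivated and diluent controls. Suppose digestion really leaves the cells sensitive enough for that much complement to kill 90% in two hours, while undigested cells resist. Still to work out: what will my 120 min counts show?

Let's follow what is in the tube when the serum arrives. A serum killing assay normally uses washed bacteria in a buffer that leaves complement intact. We have no wash, and adding neat serum to 2% dilutes almost nothing, so we still have nearly 2 µM elastase and 10% DMSO.

We might expect serum to neutralise the elastase, so let's count. Whole serum contains roughly 20–40 µM alpha-1-antitrypsin, giving us 0.4–0.8 µM, and alpha-2-macroglobulin adds roughly 0.1 µM of capacity. If our enzyme is mostly active, around 1 µM remains free. It faces only about 0.13 µM C3 and much less C5, both elastase substrates. Cleavage can briefly yield active fragments, but sustained digestion in solution should exhaust complement that is already dilute. The DMSO may depress complement further, although its effect is harder to size.

Our controls would miss this. Undigested cells survive anyway, and the heat-inactivated and diluent tubes are meant to show no killing.

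So at 120 minutes we most likely see little or no serum-dependent killing. Digested cells should stay near their matched controls, roughly 5 × 10^5 CFU/mL if they tolerate the buffer, instead of falling to 5 × 10^4, despite being truly sensitised. We should wash both arms after digestion and resuspend them in DMSO-free Hank's with calcium and magnesium before adding serum. A serum-sensitive strain tested in fresh buffer and in the digestion mixture would show whether carryover disables complement. With carryover removed, we should see the one-log drop.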